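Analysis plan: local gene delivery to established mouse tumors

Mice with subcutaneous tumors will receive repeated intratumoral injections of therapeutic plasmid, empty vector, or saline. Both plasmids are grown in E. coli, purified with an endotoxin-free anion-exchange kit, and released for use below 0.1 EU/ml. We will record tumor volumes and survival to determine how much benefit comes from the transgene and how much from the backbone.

The release test covers only endotoxin, yet both plasmids come from bacteria. Other co-purified immunostimulants can slow tumors and be mistaken for backbone CpG activity.

Both plasmids will therefore undergo identical Triton X-114 extraction. DNA at 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2, will receive 0.03 volumes of TE-equilibrated detergent. After vortexing, 15 minutes on ice, and ten minutes at 37°C, it will be spun at 400 × g for two minutes at room temperature. The upper phase will be extracted twice more, isopropanol-precipitated, washed, and redissolved.

Because the supporting evidence is limited and the contaminant unidentified, a pilot will compare saline with kit-only and extracted vector from one batch, matched for dose and supercoiled fraction. Growth curves will be the primary readout, since survival can miss the artifact. A delay lost on extraction will be attributed to contamination, while a persistent delay will prompt tests of DNA sensing. The transgene effect will be estimated against extracted empty vector.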